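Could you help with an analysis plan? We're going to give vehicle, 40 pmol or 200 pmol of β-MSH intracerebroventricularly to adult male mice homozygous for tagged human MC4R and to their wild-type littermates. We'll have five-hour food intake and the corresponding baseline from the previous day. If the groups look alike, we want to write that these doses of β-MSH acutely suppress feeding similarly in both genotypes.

Your design suits that statement. Matching responses become misleading when they are used to declare this line normally sensitive in general, as it responds poorly to low-dose α-MSH, the mouse's own agonist. Your claim covers only acute feeding after these doses of β-MSH, which you measure directly and to which such males respond like littermates.

Express each animal's intake as a fraction of its baseline, fit genotype, dose and their interaction, and give the genotype differences with confidence intervals. If the responses agree, write the sentence as planned.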